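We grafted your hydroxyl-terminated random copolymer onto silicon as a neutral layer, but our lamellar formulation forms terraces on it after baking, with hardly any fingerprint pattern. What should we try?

Terraces mean the lamellae are lying flat, so at least one interface prefers one block. Assuming your formulation is PS-b-PMMA, I would suspect incomplete grafting first.

Measure a brush-only chip after rinsing. You want roughly 4 to 7 nm, depending on molecular weight, and a water contact angle around 75 to 80°. If it is much thinner or more wettable, clean fresh silicon with oxygen plasma or UV ozone, skip any HMDS, and immediately spin on a 1 wt% solution in toluene. Bake at 170 °C for 48 hours under vacuum, or 230 to 250 °C for about 10 minutes under nitrogen, then rinse three times in toluene.

If the brush is sound, its composition may not suit your formulation. Symmetric PS-b-PMMA usually needs about 55 to 60 mol% styrene, and additives can shift that window. Compare this with the value for your lot, then try grades on either side, or blend two before grafting.

The other likely cause is the top surface, which favours PS at lower baking temperatures. Try 220 to 230 °C for 5 to 10 minutes under nitrogen. Include films at about 0.8, 1.0 and 1.25 times the lamellar period, since a thickness that fits flat layers poorly helps them stand up.

Your existing terraces offer a quick diagnosis, so scratch one film and measure their heights above the brush by AFM. With PS on top, heights of 1.5 or 2.5 periods mean PMMA wets the bottom, pointing to poor grafting or too little styrene. Whole numbers of periods mean the brush is too styrene-rich. Steps of only half a period suggest that one interface is already nearly neutral.

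If grafting remains unreliable, a crosslinkable neutral mat is a good fallback. If your diblock is a different chemistry, particularly one containing silicon, it may need both a matched underlayer and a neutral top coat or solvent anneal, because a brush cannot correct a strongly preferential free surface.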